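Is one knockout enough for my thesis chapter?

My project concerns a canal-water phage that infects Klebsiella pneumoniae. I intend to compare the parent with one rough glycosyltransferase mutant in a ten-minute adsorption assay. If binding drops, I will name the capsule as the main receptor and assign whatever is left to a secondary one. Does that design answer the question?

It needs a second, different capsule mutant and a 60-minute sample, because your conclusion could depend on which knockout you picked. With phage GH-K3 and strain K7, rough, plaque-resistant mutants range from binding almost nothing to binding most of the phage in an hour. The binders, ΔwcaJ included, still have high-molecular-weight polysaccharide, although its role is unproven. Not every lab sees this, so find out how your host behaves.

Use 2 × 10⁹ CFU/ml, one phage per 100 bacteria, and 37°C. Count free phage at both 10 and 60 minutes against a no-cell control, taking parent samples before progeny appear. Stopping at ten minutes can miss about half of a slow binder's uptake.

If a mutant binds, run its purified polysaccharide next to the parent's on 12% SDS-PAGE and look for large material with alcian blue. Should you find some, a capsule-specific depolymerase is the first thing to try.

Write "capsule-dependent" if the mutants remain at background all hour, and save "another receptor" for binding to cells chemically shown to have no capsule.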